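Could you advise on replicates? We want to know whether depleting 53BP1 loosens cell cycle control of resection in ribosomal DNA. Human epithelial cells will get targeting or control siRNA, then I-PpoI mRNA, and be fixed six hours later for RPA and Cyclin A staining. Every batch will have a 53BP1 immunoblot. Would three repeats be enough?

Poor knockdown is the usual fear, but your blots would catch it. I'd look instead at the long wait before your only measurement. Controls change with time too, and can erase a gap that was once wide. Low oxygen suppresses interferon output by natural killer cells in mixed blood cultures at three days, yet the difference reverses by a week, probably because the controls divide and lose output.

Your moving reference is the control G1 population. Once it gains RPA, any head start caused by depletion shrinks, and you could dismiss a real role for 53BP1 however many repeats agree.

Normally, resection after I-PpoI is largely restricted to S/G2 for two hours and reaches G1 from about four, possibly through persistent recutting. Pilot both siRNAs at 0, 1, 2, 4 and 6 hours, checking damage with γH2AX. Choose replicate numbers from the variation at two hours, and analyse late G1 signal on its own.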